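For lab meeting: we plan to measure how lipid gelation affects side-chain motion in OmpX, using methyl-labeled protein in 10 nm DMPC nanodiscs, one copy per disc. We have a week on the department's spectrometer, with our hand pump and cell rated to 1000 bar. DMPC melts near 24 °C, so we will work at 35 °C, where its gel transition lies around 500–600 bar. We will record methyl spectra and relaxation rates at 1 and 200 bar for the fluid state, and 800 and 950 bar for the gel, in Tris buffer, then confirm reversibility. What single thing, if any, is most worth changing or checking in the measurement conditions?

Your buffer and hardware look reasonable. Tris changes pH very little with pressure, 950 bar is within the cell's rating, and a stable barrel like OmpX is unlikely to unfold there. Your return to ambient pressure should reveal lasting damage to the discs.

The transition pressure also makes sense for bulk DMPC. Its melting point rises by roughly 22 °C per kilobar, so an 11 °C gap closes near 500 bar. But that sharp transition belongs to extended bilayers, where many lipids freeze cooperatively. A 10 nm disc holds only about 150 lipids, and a large share touch either the scaffold or OmpX and cannot pack normally. Nanodisc transitions are consequently much broader and often shifted upward by a few degrees, and the embedded protein may shift yours again.

Using the same conversion, your four pressures correspond to ambient-pressure temperatures of about 35, 31, 17 and 14 °C. These comfortably bracket a sharp transition at 24 °C. If yours were centered at 28 °C and spread over 15 °C, however, the 200 bar sample would already be partly ordered. If OmpX lowered or further broadened it, gelation might be incomplete at 800 bar, with little pump range left. Those figures are illustrative, but either case matters: you need the two points within each phase to distinguish ordinary compression of the protein from the effect of gelation. The protein's methyl signals cannot independently establish the phase, since they are the response you are testing.

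The main risk is thus assigning fluid and gel labels to partly transformed discs. Spend the first few hours locating the transition in your actual sample, recording one-dimensional proton spectra of the lipid chains every 100 bar or so at 35 °C and following their broadening and intensity loss (using residual protons if the DMPC is deuterated). Then place your relaxation measurements on the two plateaus, adjusting the temperature if needed to bring them within the pump's range.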